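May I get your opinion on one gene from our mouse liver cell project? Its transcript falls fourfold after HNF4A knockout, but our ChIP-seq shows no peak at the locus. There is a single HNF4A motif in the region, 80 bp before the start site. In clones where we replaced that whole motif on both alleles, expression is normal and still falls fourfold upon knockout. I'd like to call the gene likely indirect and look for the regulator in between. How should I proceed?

Use that label and start the search. A dependent gene with a proximal motif and no peak would ordinarily remain a candidate direct target, because ChIP can fail to capture a protein that is really there. Your replacement clones remove that concern. The gene responds just as strongly without the motif, so undetected binding at that site cannot explain the response. Footprinting it would not alter the conclusion.

Begin with your knockout expression data, listing activators that fall and repressors that rise. Favor those with HNF4A motifs or peaks at their own genes and whose recognition sequences occur in your gene's promoter.

Next, follow nascent transcripts after acute HNF4A depletion. A plausible intermediate should change before your gene does.

Then test the leading candidates in the knockout by restoring the lost activator or knocking down the induced repressor. Recovery of your gene's expression would support that route.

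In the paper, present the replacement clones as your main evidence, and retain "likely" until you have identified the link.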